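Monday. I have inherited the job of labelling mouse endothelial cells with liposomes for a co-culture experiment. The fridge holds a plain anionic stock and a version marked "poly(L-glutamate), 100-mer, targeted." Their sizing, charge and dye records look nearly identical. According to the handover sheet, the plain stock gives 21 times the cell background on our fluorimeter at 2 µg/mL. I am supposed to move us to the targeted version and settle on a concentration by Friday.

My first instinct is to keep 2 µg/mL, on the grounds that a targeting polymer could at worst do nothing. But the plain particles bind without help, so there is binding to lose, and matching records cannot rule that out.

Above all, I need to learn how the chains were put on. If they are densely end-grafted, I should expect association around ten times lower than plain, probably because a hydrated brush keeps the membrane away from cells. If they are adsorbed over poly(L-arginine), I should expect it around ten times higher. Direct adsorption on a cationic core would probably gain me nothing.

Next I will find the polymer-to-lipid weight ratio. A graft near 0.15 is in the shielding range, and beyond that I would worry about discs or micelles. Anchors a few nanometres apart would not reassure me, since these chains can reach across.

Supposing it is a dense graft, I will pencil in relative association r = 0.1. With background A and plain signal S, my forecast is A + r(S − A), or 1 + 0.1 × 20 = 3 times background. Getting back to 21 would take about 1/r times the dose, or 20 µg/mL. I will set aside that much, with extra for a pilot.

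How far can I trust this? The factors belong to one ovarian cancer line, and the dose correction assumes no saturation. I also cannot treat all grafts as shields. Anchored hyaluronan can promote uptake in CD44-rich liver cancer cells, so each pairing of coating and cell needs checking.

Tomorrow I will run untreated cells, plain liposomes at 2 µg/mL, and coated ones at 2, 6, 20 and 40 µg/mL. After background subtraction and brightness correction, I will divide coated signal per dose by plain signal per dose, using the linear points. That gives my own r, counting bound and internalised particles together. Then I will interpolate the concentration and make sure the cells survive and the wells wash clean. If the curve tops out too low, I will recommend plain or layered particles.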